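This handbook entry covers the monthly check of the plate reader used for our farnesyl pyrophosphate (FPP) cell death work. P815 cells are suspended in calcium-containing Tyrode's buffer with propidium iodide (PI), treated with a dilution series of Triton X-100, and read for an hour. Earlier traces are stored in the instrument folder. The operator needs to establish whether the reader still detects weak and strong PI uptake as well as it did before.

Use complete Tyrode's throughout. Our low-dose FPP assays hold calcium back for 10 minutes after dosing because FPP can precipitate with it. Triton X-100 is a nonionic detergent that neither precipitates with this calcium nor needs it to open membranes, so a delay would gain nothing.

1. Wash the cells and resuspend them in Tyrode's with 2.5 µg/mL PI. Washing removes medium that adds background.
2. Load 100,000 cells in 80 µL per well, because the signal depends on cell number.
3. Measure starting fluorescence near 531 nm excitation and 632 nm emission. Use the saved gain so that months are comparable.
4. Add 20 µL of 5× detergent, or buffer for controls. Mix gently, since bubbles disturb readings.
5. Read straight away and every 30 seconds for an hour, because lysis can be fast.
6. Divide by the starting values to reduce loading differences, then compare with the stored traces. If they disagree, repeat with fresh cells and dye before requesting service.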